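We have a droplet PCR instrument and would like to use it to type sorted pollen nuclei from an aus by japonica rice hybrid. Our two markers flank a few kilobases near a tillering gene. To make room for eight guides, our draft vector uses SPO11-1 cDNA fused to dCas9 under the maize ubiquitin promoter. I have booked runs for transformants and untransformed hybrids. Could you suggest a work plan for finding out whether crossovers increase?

Save space somewhere other than SPO11-1. Its cDNA is unlikely to yield a working fusion in this setting, so clone the complete gene with introns. Before making hybrid lines, require the construct to reverse the sterility of spo11-1 homozygotes, with dCas9 alone for comparison and full-length protein visible in anthers. Fertile wild-type transformants tell you nothing about activity.

Next, screen plenty of hybrid events for protein, each guide and target binding.

Add a mixture of aus and japonica parental pollen to every booking. Droplets, like plate partitions, can capture two nuclei or give ambiguous allele signals. Over a few kilobases, false recombinants may be as numerous as true ones, and the mixture measures them directly. Establish a suitable loading for your instrument and keep it equal across samples.

Divide recombinants by genotyped nuclei, then compute (transformant − mixture)/(untransformed − mixture). Give the uncorrected ratio too, and carry all three sampling errors into your interval.

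Other groups have had uneven results, so treat an increase as provisional until you reproduce it in heterozygous descendants.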